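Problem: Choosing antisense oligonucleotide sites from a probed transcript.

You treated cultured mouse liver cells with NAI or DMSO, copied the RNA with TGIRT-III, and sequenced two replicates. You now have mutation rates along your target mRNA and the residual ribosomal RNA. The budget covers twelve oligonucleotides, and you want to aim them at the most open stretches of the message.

Solution: Check the adenine response before ranking sites. Although adenine responds strongly in many SHAPE protocols, it can gain the fewest mutations with NAI and TGIRT-III. On a shared scale, open A-rich sites may look folded and drop off your shortlist.

At positions with at least 1,000 reads in both libraries, subtract the DMSO rate from the NAI rate. Before normalizing, divide the mean increase at A by the mean at C, G and U, and confirm that the replicates agree. Then examine accessible, unpaired ribosomal positions. Weak adenines there point to the assay.

If adenine still separates paired from unpaired ribosomal positions, try normalizing each base separately. If it does not, fold without adenine constraints. Retain either change only if it better recovers the known ribosomal structure.

Rank 50-nucleotide windows with and without adenines, and reconsider any window rejected only because of its adenines before you order. The evidence for this bias comes from one protocol and the corrections are untested, so let your ribosomal check decide.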